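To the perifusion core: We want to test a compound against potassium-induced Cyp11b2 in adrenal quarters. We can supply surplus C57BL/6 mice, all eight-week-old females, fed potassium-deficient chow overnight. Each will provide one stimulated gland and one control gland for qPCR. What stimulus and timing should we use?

Baseline differences between mice are the usual worry, but your paired glands account for those. Taking donors of one sex because they are available raises another question, since an inhibition test fails if the chosen tissue has no response to inhibit. That happens, for unknown reasons, with male mouse fragments, which appear not to induce Cyp11b2 after a modest potassium step. Your animals, however, are females of the age, strain and diet for which that step roughly doubles the transcript.

We will therefore use the standard schedule, in carbogen-gassed medium at 37°C and 0.15 mL/min. Allow 30 minutes at 3 mM K+, then 60 minutes with compound or vehicle, then 90 minutes at 5 mM with treatment continuing. Control glands stay at 3 mM. Please send six mice per treatment.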